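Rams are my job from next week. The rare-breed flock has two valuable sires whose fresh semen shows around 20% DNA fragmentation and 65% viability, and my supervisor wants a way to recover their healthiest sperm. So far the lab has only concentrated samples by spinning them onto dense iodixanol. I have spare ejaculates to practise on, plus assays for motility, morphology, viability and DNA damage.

I must first find a density that floats intact sperm while letting damaged ones sink. Our dense layer probably catches both. Horses show why: their dead and fragmented sperm sit on 40% iodixanol just as good ones do, and it takes about 30% (1.163 g/ml) to part them. Stallion semen is therefore loaded at 30%, between 40% and 20%, and harvested just beneath the 20%.

Those figures rest on little evidence, and I can't assume they fit sheep. I'll spin ram semen over single layers from 20% to 60% and take as my cushion the lowest concentration at which passage levels off. That only gives me the floor. Next I'll try lighter layers, assaying cells above and below each, to locate one boundary that sheds the dense, damaged sperm and another that sheds the light, malformed ones.

Then I'll suspend semen at the denser boundary, lay it on the cushion and add the lighter solution, starting with 2 ml layers and 1,000 × g for 20 minutes. My product should gather directly under the top layer. I'll run all four assays on each band and the input, and work out yield as volume times concentration over cells loaded. If the bottom band isn't the most damaged, I'll revisit the densities.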